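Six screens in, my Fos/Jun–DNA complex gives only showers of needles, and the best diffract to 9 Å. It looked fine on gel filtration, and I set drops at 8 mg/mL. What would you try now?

I'd change the DNA before running more screens. These complexes often pack through end-to-end stacking of duplexes, so length and ends can matter more than precipitant. Order six to eight duplexes spanning roughly 16 to 22 base pairs, with blunt ends or complementary one- or two-base overhangs. Include the 20-mer design from Glover and Harrison's Fos/Jun structure. The heterodimer can bind AP-1 sites in both orientations, so shifting the site by a base or two is also worth trying to favour one packing arrangement.

Floppy protein is the next suspect. If your constructs extend much beyond the roughly 60-residue bZIP regions, trim them. Change the oxidation-prone cysteine in each basic region to serine, or keep fresh reductant present. Gel filtration can hide Jun homodimers and excess DNA, so check subunit balance by SDS-PAGE, titrate binding on a native gel, and use about 1.1 to 1.2 equivalents of purified duplex.

Screen each duplex against a small grid around your best hit, plus PEG or MPD at pH 5.5 to 7.5 with 5 to 20 mM magnesium, with and without 1 mM spermine.

While the oligos are coming, tackle the showers, which mean too much nucleation. Spin the sample, drop to about 4 mg/mL, and reduce precipitant to 60 to 80% of its present level. Seed with crushed needles diluted from 1:100 to 1:100,000, at both 4 and 20 °C. Run some washed needles on a gel too, to confirm they contain protein and DNA.

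The quickest diagnostic is to shoot your best needle at room temperature. If it's much better, work on cryoprotection, ideally growing crystals in the cryoprotectant. If thicker crystals still stop near 9 Å on a microfocus beamline, try dehydration once, then abandon that form. Should the whole DNA series fail, and your question allows it, adding the NFAT DNA-binding region on a composite site fixes the orientation and provides new packing surfaces.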